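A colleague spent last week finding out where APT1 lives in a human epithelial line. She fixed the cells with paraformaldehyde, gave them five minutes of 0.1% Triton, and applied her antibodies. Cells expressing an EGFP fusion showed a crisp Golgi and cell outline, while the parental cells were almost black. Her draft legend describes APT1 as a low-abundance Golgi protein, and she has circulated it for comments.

Permeabilizing with Triton and trusting a fusion is customary, but the former can overlook endogenous APT1 and the latter appears to relocate it. Her legend is therefore unsupported.

She should exchange the Triton step for denaturing retrieval, which can uncover a largely mitochondrial signal. That means half an hour in 5% SDS with 10 mM Tris base and 1 mM EDTA (pH 9.0), then five minutes submerged at 95°C. Cooling, thorough PBS washing and blocking precede the antibodies. Experience elsewhere is inconsistent, so knockout controls under both treatments should decide which image she believes.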